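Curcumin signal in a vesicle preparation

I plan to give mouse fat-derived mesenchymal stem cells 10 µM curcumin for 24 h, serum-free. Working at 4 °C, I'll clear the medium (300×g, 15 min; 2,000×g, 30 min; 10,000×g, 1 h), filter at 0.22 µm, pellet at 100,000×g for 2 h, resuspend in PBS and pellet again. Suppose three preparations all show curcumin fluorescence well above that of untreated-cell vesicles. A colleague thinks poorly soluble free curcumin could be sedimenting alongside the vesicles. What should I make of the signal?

I'll begin with what fluoresces. Curcumin emits weakly in water and much more strongly in membranes or hydrophobic protein pockets. Untreated-cell vesicles account for ordinary autofluorescence and scatter, so a large excess suggests curcumin in a hydrophobic setting.

If the vesicles carried none, could free compound produce that signal? Dissolved curcumin won't pellet, so it would need to form particles. The starting 10 µM is only about 3.7 µg/mL, and over 24 hours in warm, neutral, serum-free medium, much of it degrades or partitions into cells. That leaves little to precipitate, even on cooling. Any sizeable crystals then face an hour at 10,000×g and a filter, both already in the cold. Since solid curcumin is denser than vesicles, that spin should remove particles down to roughly 100 to 200 nm. Smaller ones would have to survive resuspension in fresh PBS, which favours their dissolution, and pellet again in sufficient quantity to dominate the fluorescence. I think that is unlikely, so without a carrier I would expect a final pellet close to background.

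Curcumin bound to co-pelleting protein is another possibility. However, there is no serum albumin or serum lipoprotein here, and the wash removes most soluble secreted protein. Some cell-derived aggregates may remain, but vesicle membranes are the likelier main carrier.

I would read the signal as vesicle-associated curcumin, with sedimented free compound at most a minor contributor. Cell-free medium containing 10 µM curcumin, incubated and processed identically, would answer the colleague directly, and I expect it to be nearly blank. The fluorescence doesn't establish whether cells packaged the curcumin or it entered the vesicle membranes after release.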